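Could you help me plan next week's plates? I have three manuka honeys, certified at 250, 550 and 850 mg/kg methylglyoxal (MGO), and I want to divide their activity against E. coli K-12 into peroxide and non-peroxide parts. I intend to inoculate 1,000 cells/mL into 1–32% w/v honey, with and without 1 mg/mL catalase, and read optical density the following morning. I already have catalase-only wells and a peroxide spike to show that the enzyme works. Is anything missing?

Yes, you need MGO alone, with and without catalase. The enzyme can partly relieve MGO inhibition, which your design would count as honey peroxide. Neither existing control would warn you.

1. Make artificial honeys at your three MGO contents and treat them exactly like the samples. Keep untreated and sugar-only wells too.
2. Use the least catalase that clears a spike in honey. Try an equal mass of albumin, since rescue by it suggests protein binding.
3. Read continuously for 24 hours. Sub-inhibitory manuka mainly extends lag, which a morning reading can miss. Expect useful delays around 1–4%.
4. Time each well to 10% of the untreated maximum blank-corrected density, then subtract the time for broth with matching catalase treatment. Leave out wells that never cross.
5. At each dose, call the delay removed by catalase P in honey and R in its MGO match. Divide P − R and P by the honey's delay without catalase to bracket the peroxide share.

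Claim a peroxide contribution only if P exceeds R beyond replicate error. The bracket is unvalidated, so assay peroxide directly as well.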